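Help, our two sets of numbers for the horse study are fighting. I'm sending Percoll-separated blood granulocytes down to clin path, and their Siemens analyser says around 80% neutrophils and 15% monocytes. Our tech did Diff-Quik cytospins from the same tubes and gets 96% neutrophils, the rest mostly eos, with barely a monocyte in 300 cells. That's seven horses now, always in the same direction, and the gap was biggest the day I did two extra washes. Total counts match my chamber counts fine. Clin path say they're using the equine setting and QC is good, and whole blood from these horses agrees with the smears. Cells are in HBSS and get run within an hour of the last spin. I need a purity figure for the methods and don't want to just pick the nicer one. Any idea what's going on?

Use the cytospin figure. The analyser is most likely calling some neutrophils monocytes. Siemens ADVIAs classify by size and peroxidase staining, and even gentle separation makes neutrophils release myeloperoxidase, so they stain more weakly and drift into the monocyte gate. That fits your extra washes. At a true 15%, your tech would see about 45 monocytes per 300 cells.

To confirm this in your horses, ask clin path to compare the plots with whole blood. Expect the neutrophil cloud to move left on the peroxidase plot while staying put in the baso (nuclear) channel. If that's unclear, compare aliquots in HBSS and autologous plasma, where correction in plasma implicates the medium. Minimise washes, though some shift will probably remain, and check activation before functional assays.

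Have a second reader count the slides blind, then report the seven-horse mean and SD as "neutrophil purity by 300-cell differential of Diff-Quik cytospins". Keep the analyser for totals, using the baso channel.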